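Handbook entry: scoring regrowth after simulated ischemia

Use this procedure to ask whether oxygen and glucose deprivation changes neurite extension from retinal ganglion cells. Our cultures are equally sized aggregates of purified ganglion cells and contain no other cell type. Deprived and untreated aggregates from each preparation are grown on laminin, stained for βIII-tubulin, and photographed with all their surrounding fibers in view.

Tubulin area reflects neurite growth when neurons supply all the signal. Ischemic retinal explants violate this condition by releasing extra glia, some βIII-tubulin-positive, and so require counts of GFAP-negative axons. These aggregates contain no glia, so ordinary area measurement is appropriate.

1. Code the images to prevent biased scoring.
2. Mask cell bodies and debris so that only fibers contribute.
3. Measure the remaining area with one threshold to keep groups comparable.
4. Compare condition means within each preparation, because preparations are the independent replicates.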